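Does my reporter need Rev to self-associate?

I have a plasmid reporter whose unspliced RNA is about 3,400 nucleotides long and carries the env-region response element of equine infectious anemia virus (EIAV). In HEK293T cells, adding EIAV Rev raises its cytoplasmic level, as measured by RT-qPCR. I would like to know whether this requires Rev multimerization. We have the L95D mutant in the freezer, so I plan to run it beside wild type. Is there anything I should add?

Fuse an SV40 nuclear localization signal (NLS) to the C-terminus of your L95D, just before the stop codon, and use that instead. Plain L95D loses nuclear localization along with self-association. It fails even on RNAs that tolerate poor multimerization, so your reporter would look dependent either way.

The fusion still multimerizes very poorly, but its localization recovers only partly, which makes a modest drop ambiguous. E109K is the alternative. It localizes normally, although its residual self-association can hide a requirement.

Check your mutant by immunofluorescence and by co-immunoprecipitation of differently tagged copies. Then titrate it beside wild type and a no-Rev control on three RNAs: yours, a short Rev-dependent one that should stay active, and a long one that should suffer. Measure cytoplasmic, nuclear and total RNA, since decay of retained RNA can make ratios look deceptively healthy.

A deficit clearly larger than the short control's supports dependence. Claim it only for this 3,400-nucleotide transcript, because the need for multimerization tends to grow with length.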